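Seeing normal phosphorylation in zebrafish larvae after three days in flavopiridol, a hurried reader might decide that this kinase inhibitor never worked. In fact, phosphorylation can fall and then return despite daily dosing, possibly because feedback increases the amount of kinase.

A virologist can be fooled too. A drug that stops cell compartments from acidifying may leave virus yield normal if present throughout, yet slash it if first added during rapid replication. The cells possibly adjust during the longer treatment. Whatever the mechanisms, a long-standing challenge achieves less than a new one.

**Exercise**

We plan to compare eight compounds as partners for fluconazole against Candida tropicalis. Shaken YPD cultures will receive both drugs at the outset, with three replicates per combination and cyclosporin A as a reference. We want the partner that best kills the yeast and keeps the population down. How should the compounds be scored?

**Solution**

The goal requires an effect to endure under unbroken exposure. The yeast corresponds to the larvae or host cells, the drug pair to the inhibitor, and falling counts to the initial suppression. If that suppression wears off, a score based on speed will flatter compounds whose survivors recover. In the opening cases, the fresh response reveals what the investigator wants to know. Here we want what remains of it, so we must look late.

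In C. albicans, early killing does not predict lasting killing. With fluconazole, cyclosporin A and brefeldin A tie at 24 h, but only brefeldin keeps counts at the detection limit at 72 h. The cause is unknown, and in C. tropicalis such regrowth is only a suspicion.

First read the fluconazole MIC at 24 and 72 h. A rise above twofold indicates tolerance, without which this comparison may be uninformative. Then start at about 10⁵ CFU/ml, with untreated and single-drug controls, and plate washed cells daily on drug-free agar. A climb beyond replicate variation would confirm regrowth. Score each compound by its net log kill at 72 h, treating those below detection as tied.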